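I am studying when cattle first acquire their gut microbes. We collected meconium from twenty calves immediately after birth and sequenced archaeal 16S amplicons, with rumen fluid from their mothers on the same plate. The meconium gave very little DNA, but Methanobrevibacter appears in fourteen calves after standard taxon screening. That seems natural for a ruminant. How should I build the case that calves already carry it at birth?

Sequence blanks with the very archaeal primers you used on the meconium. Include collection swabs opened in the barn, extraction blanks, and no-template reactions, and submit them even if the gel looks empty. If you kept none, leftover reagents from the same lots provide a partial substitute.

This comes first because methanogens are among the organisms found in extraction blanks. Screening against published contaminants misses them, as the underlying work concentrated on bacteria. Being typical of cattle does not show that a sequence came from your calves.

Next, return to the unscreened reads and tabulate every Methanobrevibacter variant by count and by the number of calves and controls containing it. Presence in laboratory blanks points toward processing, while presence only in barn controls points toward collection. Inspect the plate map too, since aerosols or barcode errors could move rumen sequences into both blanks and meconium.

Finally, extract fresh meconium aliquots away from the rumen fluid. Variants that reappear while the controls lack them were probably in the meconium, though DNA alone does not demonstrate living cells.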